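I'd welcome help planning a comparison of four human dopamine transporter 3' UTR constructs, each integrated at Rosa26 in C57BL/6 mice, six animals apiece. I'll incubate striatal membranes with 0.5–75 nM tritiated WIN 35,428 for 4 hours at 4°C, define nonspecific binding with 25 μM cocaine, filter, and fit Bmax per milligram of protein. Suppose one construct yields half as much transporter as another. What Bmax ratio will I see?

It helps to follow a molecule of WIN 35,428 into your tube. It meets membranes from striatum, where dopamine terminals are packed with the mouse's own transporter. Inserting a construct at Rosa26 leaves both native Slc6a3 alleles intact, and you haven't described a knockout background. The ligand binds mouse and human transporter with similar affinity, and cocaine displaces it from both, so both count as specific binding. The 3' UTR acted on the message and leaves no mark on the protein for the ligand to recognise.

The transporter then spends four hours in the cold, where it should remain competent to bind while the ligand equilibrates. On the filter, some ligand starts to dissociate, but quick, cold washes keep that loss small and proportionally similar across lines. Neither step should distort the ratio much.

The native pool is the large effect. If it contributes M and your stronger construct contributes H, you measure (M + H/2)/(M + H). Even with human transporter equal to the native amount, that is 0.75. At a fifth of the native amount, it is about 0.92. To see even 0.6, you would need four times as much human as mouse transporter. Expression from Rosa26 depends on your promoter, but a single-copy insertion is unlikely to overwhelm the native protein in the region richest in it.

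So expect a ratio much nearer 1 than 0.5, roughly 0.9 to 1 if transgene expression is modest, and probably lost in the variation among six animals. To recover the twofold difference, cross the constructs onto a Slc6a3-null background, or quantify the human protein with a validated species-specific antibody or distinguishing peptides by mass spectrometry. Include nontransgenic littermates to establish the native Bmax, but subtracting that baseline will only be useful if the human contribution proves large.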